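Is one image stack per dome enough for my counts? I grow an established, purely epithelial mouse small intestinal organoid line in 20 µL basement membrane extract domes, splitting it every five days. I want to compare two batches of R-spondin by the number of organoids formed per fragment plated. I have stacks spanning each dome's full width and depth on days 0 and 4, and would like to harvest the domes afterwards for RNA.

Count the organoids through the full depth of each dome, and divide by the fragments present in that same dome on day 0. Your stacks are sufficient for this.

Counting only the dome becomes a problem when cells migrate out and grow elsewhere. That can happen in primary adult pheochromocytoma cultures, where organoids appear on the surrounding floor after a couple of weeks and the cells inside later contract into a misleading dense cluster. Such cultures call for whole-well scans and separate collection of what lies outside.

You have an established intestinal epithelial line on a short passage cycle. Its fragments close up and grow into organoids where they were embedded, so your images already cover the population you want.

Use the same size threshold for both R-spondin batches, and count each organoid once even if it appears in several planes. Compare the organoids per fragment across replicate wells, ideally repeating on another passage. Then remove the medium and harvest the domes for RNA as you normally would.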